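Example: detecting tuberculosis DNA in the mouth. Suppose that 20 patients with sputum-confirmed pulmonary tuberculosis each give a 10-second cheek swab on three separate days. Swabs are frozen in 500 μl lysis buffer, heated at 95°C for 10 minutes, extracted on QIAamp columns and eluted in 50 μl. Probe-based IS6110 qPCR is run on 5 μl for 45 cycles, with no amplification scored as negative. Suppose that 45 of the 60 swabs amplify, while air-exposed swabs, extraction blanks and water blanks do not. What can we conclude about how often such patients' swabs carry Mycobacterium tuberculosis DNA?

Your clean controls and sequence-specific probe make contamination an unlikely explanation for 45 positives. The harder question is whether the 15 negative swabs really lacked tuberculosis DNA.

Column extraction followed by PCR on a small aliquot works well for DNA-rich material such as blood and tissue, or for sputum with many bacilli. It relies on having enough target that losses hardly matter and every aliquot is representative. A cheek is not the site of infection, and a brief swab may collect only a few bacilli left by passing sputum. Their waxy walls also resist lysis, so heating can kill them without releasing all their DNA.

You then test only a tenth of what is recovered. Detecting target 95% of the time takes an average of at least three copies per reaction, or 30 in the eluate. With ten in the eluate, about 37% of reactions receive none, and 45 cycles cannot rescue those. IS6110 helps because many strains have roughly 10 to 15 copies per genome, although some have few or none. Still, at ten copies and an illustrative 10 to 30% recovery, you would need roughly 10 to 30 bacilli per swab for reliable detection. Cheek swabs can easily fall below that, so this could account for a substantial share of your negatives.

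You can conclude that this protocol detected M. tuberculosis DNA in 75% of these swabs. The fraction carrying it is probably higher, and these data cannot say by how much. Positives clustering in the late 30s of Cq would support sampling near the limit. To check directly, concentrate and test the remaining 45 μl of each negative extract, processing blanks alongside and including an internal control for inhibition. That would reveal aliquot misses, though not DNA lost during extraction.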